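Can something be fed and still go short? Fibroblasts given labelled galactose reportedly incorporate less into their lipids when glucose is lowered, although the tracer faces less competition. They probably need the glucose to sustain synthesis.

Nematode larvae tolerate heavy dilution of live bacterial food, yet can arrest when heat-killed food is merely halved, probably because heating destroys nutrients. In each case, an apparently affordable cut impairs performance.

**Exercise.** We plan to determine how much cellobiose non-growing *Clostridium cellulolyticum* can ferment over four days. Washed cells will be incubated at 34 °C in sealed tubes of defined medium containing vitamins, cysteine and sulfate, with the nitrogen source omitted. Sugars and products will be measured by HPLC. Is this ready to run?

**Solution.** The plan assumes that a dietary cut affects only its intended target, but any other process needing that ingredient will suffer too. Here cutting nitrogen could depress fermentation and understate capacity. Its relative *C. thermocellum* stalls after about 24 hours with half the cellobiose left, possibly because glycolytic enzymes need ammonium. That justifies a pilot in this species.

Full feeding would allow growth, so compare nitrogen omission with sulfur limitation. Borrow the *C. thermocellum* recipe: retain nitrogen, omit bulk sulfate and use 0.01 g/L cysteine. Locate the growth plateau, which in that organism follows about one doubling. Calculate interval rates from moles of cellobiose consumed minus half the moles of glucose released. Adopt sulfur limitation if it sustains fermentation longer.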